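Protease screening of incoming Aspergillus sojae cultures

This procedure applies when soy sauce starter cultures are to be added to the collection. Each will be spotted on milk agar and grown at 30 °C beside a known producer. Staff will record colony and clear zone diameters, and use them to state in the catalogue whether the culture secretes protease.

1. Use nitrate-free skim milk agar, because weak activity can go unseen with nitrate.
2. Grow for 3 days, mark colony edges, and read after 7 days at 4 °C. The related A. oryzae overgrows its halo at 30 °C, so immediate scoring may miss producers here too.
3. Measure on days 2 and 3 as well. The hold is unproven for A. sojae and may not outperform other timings.
4. Assay supernatants for important negatives, since weak producers can stay blank. Switch to supernatants entirely if colonies spread while cold or the control fails.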